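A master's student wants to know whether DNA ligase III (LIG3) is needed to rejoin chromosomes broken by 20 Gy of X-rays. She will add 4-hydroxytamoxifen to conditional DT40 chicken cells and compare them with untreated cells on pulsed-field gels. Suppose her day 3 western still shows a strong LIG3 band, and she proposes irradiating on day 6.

**1. What would postponing cost her?**

She would be measuring a dying culture, because apoptosis sets in around day 4. In these cells, extract ligation collapses by days 2 to 3 despite a persistent band.

**2. How should she judge depletion?**

She should incubate 1 µg whole-cell extract with 50 ng linearized plasmid in ATP-containing ligation buffer for an hour at 25°C, deproteinize, and resolve the products on 0.7% agarose. Not every lab gets the same result, so she should assay and blot identical extracts from days 0, 2 and 3 beside day 0 dilutions. She should expect activity to drop faster than the band, with even 5 µg depleted extract inactive until she adds 5 ng purified LIG3β.

**3. Given that pattern, which repair experiment should she run?**

She needs intact cells, which still repair breaks through other ligases and might retain some LIG3. For confirmation she also needs a null line kept alive by another mitochondrially targeted ligase, allowing for that enzyme's possible contribution. She should irradiate induced, untreated and null cultures on day 3, monitor apoptosis and finish by day 3.5.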